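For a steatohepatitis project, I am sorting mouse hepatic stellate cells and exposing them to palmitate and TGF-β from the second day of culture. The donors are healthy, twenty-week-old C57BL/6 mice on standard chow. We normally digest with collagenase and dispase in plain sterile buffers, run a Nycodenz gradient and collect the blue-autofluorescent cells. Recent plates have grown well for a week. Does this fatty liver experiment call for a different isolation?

Keep your usual isolation, including the plain buffers and the blue gate. What matters is the condition of the liver at harvest, and your donors are healthy animals eating chow.

The answer would change for mice fed a choline-deficient, amino acid-defined, high-fat diet for a few months. Their preparations can be contaminated despite good technique, probably because gut bacteria have reached the liver, and they need antibiotics in all buffers from digestion onward. Those livers also need stronger digestion and yield fragile, droplet-rich, green-fluorescent cells, apparently stellate, that deserve a separate gate.

Your cells first meet excess fat in the dish, where it cannot bring bacteria from the gut or affect a sort that is already finished. Extra enzyme and antibiotics would add exposures you have no reason to introduce.

Digest at your normal strength, collect the quiescent cells under 405 nm excitation, count viable cells and plate in your regular medium. Split each preparation between treatment and matched vehicle wells, including the palmitate carrier, and watch the cultures as you always do.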